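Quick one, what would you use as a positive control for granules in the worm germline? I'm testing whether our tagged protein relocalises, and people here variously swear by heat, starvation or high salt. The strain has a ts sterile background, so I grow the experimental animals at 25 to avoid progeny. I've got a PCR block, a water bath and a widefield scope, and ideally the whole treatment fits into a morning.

I'd use heat, but raise both the positive control and your test animals at 20°C from hatching, or cooler if your allele requires it. Growth at 25°C is likely to suppress large heat-induced granules in the gonad core, so you could get a false negative. Oocytes still form granules after warm rearing, so they won't warn you. Progeny won't matter over one morning.

Put well-fed day-one adults on thin seeded plates, seal with Parafilm and float them in the water bath at 32°C for three hours. Plates avoid the starvation and low oxygen you can get in PCR tubes. Include a known reporter such as GTBP-1::GFP or TIAR-1::GFP if you can borrow one, and run your 25°C animals alongside, with an unheated plate for each group.

Mount in levamisole, since azide can itself induce granules, and image within ten minutes. Large foci in the gonad core and oocytes should be visible on widefield at 40x or 63x. Score the two regions separately in about 20 worms. If the reporter responds in both and your protein stays diffuse in matched animals, that is a believable negative. If only the cool-grown worms form core granules, grow everything cool and pick adults by stage. If you must rear at 25°C, you can try a 34°C shock beside a cool-grown control, but it may not restore them.

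Do check what your sterile allele does at 25°C. With glp-4 or loss-of-function glp-1 there is little germline to score, so you would need permissive growth anyway. With feminising or some sperm-defective alleles, such as fem-1, oocytes can arrest and form large RNP granules without any added stress. Your unheated 25°C plate will reveal that, and mating with wild-type males should clear them.

Starvation is my fallback if heat affects your tag, but it takes around four to six hours without food, so it is tight for a morning. I'd leave salt unless osmotic stress is your question, as shrunken worms are harder to score.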